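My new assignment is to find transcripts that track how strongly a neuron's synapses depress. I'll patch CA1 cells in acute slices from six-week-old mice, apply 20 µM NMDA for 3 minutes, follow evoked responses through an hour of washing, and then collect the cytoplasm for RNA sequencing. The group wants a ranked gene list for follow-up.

My ranking depends on which cells reach collection healthy. Washing alone can leave some irreversibly depolarized, probably from residual NMDA. Sequencing them risks ranking injury genes, while discarding them risks selecting resistant neurons.

So I'll cut the stimulus off at 3 minutes by switching directly to the antagonist APV, 100 µM for 5 minutes, which still lets depression develop. My bath will include 1.3 mM Mg²⁺ and 1 mM ascorbate. Since each ingredient's benefit is unmeasured, I'll count cells that stay depolarized, alongside APV-only controls, before paying for any libraries.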